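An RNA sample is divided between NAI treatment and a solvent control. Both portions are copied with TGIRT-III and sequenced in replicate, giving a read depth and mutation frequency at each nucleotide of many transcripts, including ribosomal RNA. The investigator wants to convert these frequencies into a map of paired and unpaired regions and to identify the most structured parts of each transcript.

A treatment-induced mutation requires two events: an adduct must form, and the enzyme must record it. For position i with base b, approximately,

increase(i) = treated rate − control rate ≈ f(i) × m(b) × c(b).

Here f represents flexibility and accessibility, m is the base's tendency to be modified, and c is the chance that an adduct becomes a mutation. Structure enters through f. Dividing every position by one normalization factor leaves differences in m × c intact, so a base with a small product looks too paired.

With NAI and TGIRT-III, that base can be adenine, although other SHAPE protocols would suggest the opposite. Its strong NAI signal in stop assays hints at low c, but mutation rates reveal only the product. The evidence is limited to one protocol, so expect weak adenine provisionally and leave the other bases unranked. The procedure follows from the equation.

1. Small differences between rates are noisy, so require at least 1,000 reads in each library before subtracting.

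2. Plot unnormalized cumulative distributions of treated and control rates by base and condition. Calculate R = mean increase at A / mean increase at other bases, and check it across replicates.

3. R still includes structural differences. Hold f roughly constant by comparing accessible, unpaired sites in rRNA of known structure. A remaining adenine deficit points to the assay.

4. Separate normalization for each base can offset m × c, but it also scales noise. Consider it only if adenine distinguishes paired from unpaired sites, and otherwise omit adenine constraints. Both options are unproven, so retain a change only if it recovers the known structure better.

5. Average over regions, such as 50-nucleotide windows, to reduce random error. Each mean still depends on its share of adenines, so repeat regional comparisons with them excluded.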